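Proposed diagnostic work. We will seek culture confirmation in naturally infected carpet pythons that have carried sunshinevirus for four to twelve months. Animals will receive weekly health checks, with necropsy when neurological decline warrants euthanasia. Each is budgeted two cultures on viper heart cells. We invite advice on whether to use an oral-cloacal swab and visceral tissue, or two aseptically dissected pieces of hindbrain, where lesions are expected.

Review. The second design uses evidence of injury to predict where something living can be retrieved. That inference weakens as an infection ages, because structural damage can persist, or be sustained by the host, with little infectious material nearby.

Both hindbrain pieces would share this weakness, so duplication offers no protection. The likely outcome is a series of clean, negative cultures and a serious undercount of persistent infection. Immune-mediated damage might account for this, but the proposal should not present that as established.

I recommend the first design. Although the evidence is modest, the brain in long-infected carpet pythons combines the most consistent lesions with failure in culture, while swabs, liver and kidney yield virus. The swab's advantage may depend on choosing among many dates, so a lone terminal sample is not an equivalent substitute.

Please specify that a combined swab goes into buffered saline at every health check, with a portion frozen. Rank each animal's whole series by qPCR, early dates included. Vortex and clarify the leading sample, then control contamination with a 0.45 µm filter and medium containing antibacterial and antifungal agents. Reserve the hindbrain for histology, and assign the remaining culture to pooled, homogenised and clarified liver and kidney.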